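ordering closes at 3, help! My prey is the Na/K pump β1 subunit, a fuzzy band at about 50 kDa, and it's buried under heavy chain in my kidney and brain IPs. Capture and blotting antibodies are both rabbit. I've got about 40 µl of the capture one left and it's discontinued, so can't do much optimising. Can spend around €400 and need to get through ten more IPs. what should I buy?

Buy an HRP-conjugated, light-chain-specific anti-rabbit secondary, such as Jackson ImmunoResearch's mouse monoclonal, and a small pack of PNGase F if the remaining money covers it. Neither changes your IP or uses extra capture antibody.

1. Try the secondary first, at about 1:10,000. It sees light chain at 25 kDa, leaving the 50 kDa region clear. Reduce samples thoroughly with fresh DTT so that the chains separate.
2. Use PNGase F if the sheer mass of heavy chain still distorts your band. It collapses β1 to a sharp band at about 32 to 35 kDa, while heavy chain barely moves. Denature the eluate, add NP-40 to counter the SDS, and digest for an hour at 37°C. This also makes kidney and brain easier to compare, as their β1 glycosylation differs.
3. If that secondary is out of stock, get rabbit TrueBlot or VeriBlot. Both prefer native IgG, so the eluate must be completely denatured.

Before spending a real IP, run lysate alone, a few micrograms of any spare rabbit IgG, and the two mixed, with and without PNGase F. That checks both the background and whether your blotting antibody recognises deglycosylated β1.

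I'd skip crosslinking the antibody to beads. It can cost activity, and at 4 µl per IP you have none to spare.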